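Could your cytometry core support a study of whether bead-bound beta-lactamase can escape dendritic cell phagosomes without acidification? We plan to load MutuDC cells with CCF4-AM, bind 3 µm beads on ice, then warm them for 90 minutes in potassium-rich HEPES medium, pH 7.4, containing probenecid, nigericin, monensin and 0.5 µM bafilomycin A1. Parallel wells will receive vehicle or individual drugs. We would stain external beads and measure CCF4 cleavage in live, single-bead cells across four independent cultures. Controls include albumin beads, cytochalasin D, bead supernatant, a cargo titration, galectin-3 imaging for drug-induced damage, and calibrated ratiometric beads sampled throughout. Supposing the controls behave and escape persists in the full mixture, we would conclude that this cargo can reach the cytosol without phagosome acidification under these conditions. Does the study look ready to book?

The conclusion depends on whether the enzyme encounters an acidic compartment at any point before reaching the cytosol. On ice, beads remain at the cell surface. On warming, engulfment takes minutes, and the drugs are already present. Bafilomycin might need some time to inhibit the pump fully, but nigericin and monensin enter membranes rapidly, and the fluid enclosed with each bead is buffered at pH 7.4. An early acidic pulse is therefore unlikely. This matters because CCF4 cleavage is cumulative, and the calibrated beads sampled throughout provide a direct check.

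A second risk is that the treatment creates its own escape route. Cells spending 90 minutes in high potassium with ionophores may swell, and stressed phagosomes could leak. Galectin-3 imaging addresses that damage, while the vehicle and single-drug wells would help expose an unusual rise in cleavage. Very small lesions might go unseen, but the proposed claim is limited to cytosolic access under these conditions. It does not require that untreated cells use the same route.

Cleavage could also arise without phagosomal escape. Enzyme shed from beads might enter by pinocytosis, or surface-bound beads might be mistaken for internalized ones. The supernatant control, cytochalasin D and external staining cover these possibilities, and live gating excludes grossly permeable cells. Albumin beads reveal signal changes unrelated to the enzyme. Meanwhile, the dye is loaded before treatment, retained with probenecid and held near neutral pH, so it should remain a usable substrate. Neutral phagosomes may preserve more enzyme and increase the signal, but that affects comparisons of efficiency rather than whether escape occurs, and the cargo titration shows whether the response is saturated.

None of these risks seems likely to undermine the narrowly worded conclusion, provided the controls behave as supposed. The measurements require only a standard cytometer with violet excitation and suitable blue and green detection alongside the other stains. It is reasonable to be fairly confident in this design and to book the study as planned.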